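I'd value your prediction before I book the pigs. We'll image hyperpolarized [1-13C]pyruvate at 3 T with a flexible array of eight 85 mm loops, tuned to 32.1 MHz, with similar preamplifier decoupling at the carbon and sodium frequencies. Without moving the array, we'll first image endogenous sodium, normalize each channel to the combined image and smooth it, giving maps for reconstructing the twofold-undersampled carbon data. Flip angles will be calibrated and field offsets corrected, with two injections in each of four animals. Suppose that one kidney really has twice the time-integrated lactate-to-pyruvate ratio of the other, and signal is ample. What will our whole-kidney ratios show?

My first expectation is that you'll recover the twofold difference, since lactate and pyruvate are received through the same coils and any sensitivity factor at a given location divides out of their ratio.

What could undo that is borrowing the maps from sodium. If they misdescribed the carbon sensitivities badly enough, unfolding would leave signal in the wrong place, and contamination from the aorta or the other kidney wouldn't cancel. So how different could the patterns be? Sodium resonates at about 33.8 MHz, only 5% above carbon. The wavelength in tissue is roughly a metre at both frequencies, far larger than an 85 mm loop, so the magnitude and phase patterns depend mainly on geometry, and the array isn't moving. Coupling between loops could reshape those patterns, but your preamplifier decoupling is similar at both frequencies. Being off tune costs sodium sensitivity, though the shared loss disappears on normalization and smoothing reduces the noise.

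That leaves modest map errors in an undemanding reconstruction, with eight channels for twofold undersampling. Residual shading affects both metabolites alike, and faint aliasing should shift a whole-kidney average very little compared with a factor of two.

The first expectation holds. The affected kidney should show about twice its partner's lactate-to-pyruvate ratio, with ordinary scatter between injections and animals. I'd book the pigs.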